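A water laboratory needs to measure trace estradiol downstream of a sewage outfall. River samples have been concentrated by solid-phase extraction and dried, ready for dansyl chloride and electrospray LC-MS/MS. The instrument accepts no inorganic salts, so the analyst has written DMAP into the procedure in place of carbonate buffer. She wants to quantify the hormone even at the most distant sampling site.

Trace sensitivity depends on how much derivative forms, and that depends on the base.

1. Which base should she use? She should use quinuclidine in acetonitrile, which should rival carbonate. DMAP sacrifices roughly a third of the dansyl product.

2. How can she check, given that evidence is sparse? She can derivatize equal spikes with quinuclidine and carbonate, desalt them alike, and compare absolute areas. Internal standard ratios would conceal losses.

3. Is DMAP always unsuitable? No, it works with the activated aryl fluoride MPDNP-F, so each reagent needs its own choice of base.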